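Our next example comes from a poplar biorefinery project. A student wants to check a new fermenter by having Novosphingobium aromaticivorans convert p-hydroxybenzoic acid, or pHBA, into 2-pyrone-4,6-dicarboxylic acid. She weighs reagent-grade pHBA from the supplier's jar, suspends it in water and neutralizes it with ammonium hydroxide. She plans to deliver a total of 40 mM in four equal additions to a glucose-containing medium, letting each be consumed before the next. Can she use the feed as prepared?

The pHBA came out of a reagent jar, so it is the only acid she has neutralized. It takes about one ammonium ion per molecule.

When would we worry? We would worry if she had extracted alkaline wood liquor at pH 2 and evaporated it to an oil. Other acids apparently travel with the pHBA, and neutralizing the mixture can roughly quadruple the ammonium and inhibit the cells. That calls for extraction near pH 5.5 and back-extraction into water. Here there are no accompanying acids to remove, and those operations would only cost time and material.

She should go ahead with the ordinary calculation. Her substrate brings 40 mM ammonium. Provisionally allow another 0.6 per pHBA for pH control, or 24 mM, and she reaches about 64 mM. That is comfortably short of the region around 100 mM where conversion begins to decline. Her 10 mM additions also keep pHBA below 20 mM in the vessel.

So yes, she uses the feed as it is, logs base consumption and follows substrate and product as usual.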